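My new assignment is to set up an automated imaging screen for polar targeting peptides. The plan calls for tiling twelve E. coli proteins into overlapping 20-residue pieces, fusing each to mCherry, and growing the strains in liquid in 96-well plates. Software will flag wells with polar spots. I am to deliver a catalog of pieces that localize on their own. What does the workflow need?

A catalog copied straight from the flagged wells could list pieces as independent when they need their tag. That happens with TlsN in liquid-grown E. coli, where mCherry gives polar foci and monomeric sfGFP gives next to none. I can't assume that my tiles will behave that way, or that they won't. More replicates would only repeat any bias, and mutating the hits would only tell me that their residues are necessary.

So the deciding images must come from monomeric sfGFP with arginine at 206. I'll reclone every hit onto that tag and fill the neighboring wells with its dimerizing R206A and N149Y versions, each of which rescues TlsN. Linker, plasmid and inducer will stay fixed.

Each plate also needs the free tags, which should be diffuse, and the full-length parents on monomeric sfGFP, which should localize. I'll have the software report the fraction of cells with spots, and I'll blot discordant sets for breakage or unequal abundance.

Tiles that localize as monomers will enter the catalog as sufficient. Those that localize with both dimerizing variants but not as monomers will go under "sufficient when dimerized."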